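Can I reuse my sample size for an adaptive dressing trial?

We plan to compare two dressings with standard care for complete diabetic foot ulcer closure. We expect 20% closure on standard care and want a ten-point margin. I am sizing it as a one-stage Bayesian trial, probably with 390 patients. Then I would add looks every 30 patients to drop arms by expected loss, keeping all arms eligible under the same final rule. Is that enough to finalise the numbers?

You also need to size the first stage. Dropping by expected loss raises familywise false positives in at least one simulated design with your structure, even though the total and final rule are untouched.

Simulate 5,000 or more trials with 20% closure in every arm and dropping from patient 30. Count how often either dressing wins. Unless that is below 5%, start dropping at 60, then 90, and so on, staying at 390 overall. Check that power holds, and register the smallest first stage that passes.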